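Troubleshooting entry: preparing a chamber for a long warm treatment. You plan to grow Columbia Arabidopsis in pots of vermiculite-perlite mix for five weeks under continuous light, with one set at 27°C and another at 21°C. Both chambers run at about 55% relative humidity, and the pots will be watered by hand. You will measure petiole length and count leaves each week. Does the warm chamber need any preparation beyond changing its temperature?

No special preparation is needed. Raise the temperature and water well.

The case to watch for is potted Columbia kept for weeks above about 32°C. Informal experience suggests that such plants need roughly 80% relative humidity or more to keep growing, so a stall in ordinary chamber air cannot simply be read as their heat limit. Your warm treatment is 27°C, about five degrees below that range, and your usual humidity and watering remain a reasonable choice.

Set up the run as follows.

1. Sow all the pots in the same batch of mix and establish the seedlings together, so that both treatments start with comparable plants.
2. Assign pots to the two chambers at random. Set the temperatures to 27°C and 21°C, and leave the humidity settings where they are.
3. Put a logger at plant height in each chamber. Lamps can make a shelf warmer than the display indicates, and the temperature at the plants is the one you should report.
4. Match the light intensity between the chambers, and rotate the trays regularly to even out differences in position.
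5. Check the pots daily and water them as needed. Expect the warmer pots to dry somewhat sooner.
6. Measure petioles and count leaves on the same day each week, using the same leaf positions for the petiole measurements in both groups.

If the warm plants grow poorly, work through the ordinary causes, including dry or waterlogged mix, nutrient supply, pests and a faulty temperature controller. Longer petioles and more upright leaves are normal responses to this degree of warmth and do not indicate a fault.

There is no reason to buy a humidifier or spend chamber time on a humidity pilot for this experiment. Run it at 27°C with your existing settings.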